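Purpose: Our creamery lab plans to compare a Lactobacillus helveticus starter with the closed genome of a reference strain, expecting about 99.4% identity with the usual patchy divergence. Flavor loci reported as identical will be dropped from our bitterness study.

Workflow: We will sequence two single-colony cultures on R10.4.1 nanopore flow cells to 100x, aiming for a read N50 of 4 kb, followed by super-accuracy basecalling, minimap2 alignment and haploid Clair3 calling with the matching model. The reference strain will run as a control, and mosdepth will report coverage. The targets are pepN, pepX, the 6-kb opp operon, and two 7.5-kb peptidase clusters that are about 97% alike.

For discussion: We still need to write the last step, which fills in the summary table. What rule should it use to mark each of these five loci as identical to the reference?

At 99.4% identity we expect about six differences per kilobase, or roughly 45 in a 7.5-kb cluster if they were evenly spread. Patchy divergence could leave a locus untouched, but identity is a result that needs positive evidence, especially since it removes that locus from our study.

Could a real difference leave no call? The two clusters offer a way. Each is longer than our typical read, so many reads will carry no unique flank. The copies differ by only 3%, and where our starter has a divergent patch, particularly one resembling the other copy, reads may align to the wrong cluster. They would dilute the true allele, and haploid Clair3 might report nothing. Depth could stay normal if reads move both ways. Both cultures would share the error, while the reference control has no variants to miss.

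We should therefore mark pepN, pepX and opp identical when both cultures show full coverage by unbroken alignments, no calls and nearly uniform reference bases. Each cluster must also match the reference in a consensus built only from reads anchored well into its unique flanks, with enough of those reads to cover its whole length. A difference supported by both cultures makes a locus different. If anchored coverage is thin or mixed bases persist, we mark it unresolved and keep it in the bitterness study.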